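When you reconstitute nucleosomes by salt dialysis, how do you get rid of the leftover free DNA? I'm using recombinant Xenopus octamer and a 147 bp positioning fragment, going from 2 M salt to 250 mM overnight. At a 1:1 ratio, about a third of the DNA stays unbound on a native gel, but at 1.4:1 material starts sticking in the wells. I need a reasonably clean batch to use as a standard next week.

I'd titrate more finely first, since your best ratio probably lies around 1.2:1, then remove what's left on a sucrose gradient.

1. Set up small reactions at 1.1, 1.2 and 1.3:1, with DNA at about 0.2 to 0.7 mg/ml. Scale up the highest ratio that leaves the wells clear, because free DNA is easier to remove than aggregate.
2. Lower the salt gradually at 4 °C, using a pump or steps of 1, 0.8, 0.6 and 0.25 M for at least two hours each. Finish in 20 mM Tris pH 7.5, 1 mM EDTA and 1 mM DTT, then spin out any precipitate.
3. Check on a 5% native gel. Under about 5% free DNA is fine for most standards, so you may be done.
4. Otherwise, run a 5 to 30% sucrose gradient in that buffer, at about 35,000 rpm for 18 hours in an SW41 at 4 °C. Free DNA trails the nucleosomes. Pool by gel, allowing for losing about half.
5. Exchange the buffer in a 30 kDa concentrator, quantify by A260 and store on ice, where it keeps for weeks.

Without an ultracentrifuge, use preparative native PAGE and elute by diffusion, which gives excellent purity but less material. If no ratio works well, check histone stoichiometry by SDS-PAGE and repurify the octamer by gel filtration.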